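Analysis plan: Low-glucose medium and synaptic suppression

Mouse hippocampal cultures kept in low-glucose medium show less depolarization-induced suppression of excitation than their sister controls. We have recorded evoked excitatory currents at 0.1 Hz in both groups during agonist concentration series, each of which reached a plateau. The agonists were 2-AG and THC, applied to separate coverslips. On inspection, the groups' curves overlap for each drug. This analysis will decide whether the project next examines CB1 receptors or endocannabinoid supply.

We will compare the curves in the standard way and take them at face value. Overlap can mislead when the only probe is a high-efficacy agonist such as WIN55,212-2, whose EC50 and maximum may stay normal despite severe CB1 impairment, probably because receptors are in reserve. Our curves come from the endogenous agonist and a partial agonist, which would expose such a loss, so no further agonist is needed.

For each cell, inhibition will be 100 × (1 − drug amplitude/baseline amplitude). We will fit logistic curves and report group differences in EC50 and maximum with confidence intervals. Reports on how well different agonists reveal impairment are mixed, so the analyst should check that control responses are robust and that the intervals exclude a substantial loss.

If the fits confirm the overlap, we will conclude that CB1 function is preserved at these excitatory synapses and proceed to endocannabinoid supply. If they show weaker responses, we will pursue CB1 signaling.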